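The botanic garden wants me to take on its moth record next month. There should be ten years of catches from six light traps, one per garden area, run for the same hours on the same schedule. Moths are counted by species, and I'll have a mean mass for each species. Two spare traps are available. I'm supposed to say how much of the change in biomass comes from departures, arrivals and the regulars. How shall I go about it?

A moth missing from a catch may still live in the garden, so raw departures won't do. Nor will subtracting a reshuffle of two years with their totals retained, which would reproduce an across-the-board decline and cancel it. I want a reference with no elapsed time in it, and halving one catch at random provides that.

First I'll combine nights within each trap-year. With N moths, I'll draw k from Poisson(N/2), pick k without replacement for A, and leave the rest as B, drawing again if either would be empty.

A against B becomes my zero-year comparison. Biomass of A-only species, with a minus sign, is loss. Biomass of B-only species is gain, and the balance falls to the regulars. Within loss and gain, the richness term is the number of species involved times their community's mean biomass per species, and identity is the leftover.

Next I'll compare years with these very halves, keeping everything per half-sample. Each of the first five years serves as a start, and a lag needs at least two year pairs.

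I'll transform components to sign(x)√|x| and regress them on lag, zero included, with trap, starting year and comparison year as random effects. There's no gradient to add as an interaction. From 1,000 random subsets, each using a trap-year at most once, I'll take the median and the 2.5th and 97.5th percentiles.

Then I'll rerun without zero and plot baseline and coverage through the years, as thinner catches can lower both.

I can't assume that halves stand in for replicate light traps. I'll use the spares to run pairs in several areas, pool each pair, and split it many times. Real losses and gains within the split range mean I keep halves, while consistently bigger ones mean switching to true replicates. From the old single-trap years, I'll report only trends that remain once zero is removed.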